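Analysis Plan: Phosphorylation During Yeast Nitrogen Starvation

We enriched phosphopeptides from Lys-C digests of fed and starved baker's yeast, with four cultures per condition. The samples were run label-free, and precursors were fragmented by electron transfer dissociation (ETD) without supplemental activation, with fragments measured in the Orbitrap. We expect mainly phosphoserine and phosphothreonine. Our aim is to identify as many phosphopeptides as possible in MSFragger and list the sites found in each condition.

These spectra arise when a reagent anion passes an electron to a multiply charged peptide, cleaving its backbone into c and z ions. Phosphate largely stays on its residue, so fragments spanning a site carry the full added mass.

Phosphate loss becomes a search problem in HCD at a normalized collision energy of around 35 or above. There, most phosphoserine and phosphothreonine residues shed the group, and searching it entirely as labile mass offsets finds more matches. Our acquisition used ETD alone, so that reason does not apply, and we will run a conventional search.

We will specify c and z ions and set 79.96633 as a variable modification on S, T and Y, allowing three per peptide. Labile mode will remain off. Matches will be validated with Percolator and filtered to 1% FDR, and sites will be localized with PTMProphet. We will inspect a selection of spectra for phosphate-bearing fragments, then report unique phosphopeptides and confidently localized sites for the fed and starved cultures.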